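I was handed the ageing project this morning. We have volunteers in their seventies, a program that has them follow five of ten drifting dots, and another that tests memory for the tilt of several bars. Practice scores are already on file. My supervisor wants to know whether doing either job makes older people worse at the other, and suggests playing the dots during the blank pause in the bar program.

That would be easy to code, but what would unchanged tracking mean? The bars would have to survive a complete tracking episode, and people might favour the dots and let memory pay. Matching difficulty would not prevent that, nor would asking about the dots first.

So I need one timeline. I'll show bars and target rings together for about 1.2 seconds, checking that this suffices for older volunteers. Neutral placeholders will replace the bars during motion. Then the ringed test dot and test bars will appear at once, and only afterwards will the program randomly choose one question. Nobody can know which task is safe to drop.

I'll calibrate each task per person to 70%, leaving room for practice, and keep displays identical in single-task blocks. With roughly 250 responses per task and condition, I'll subtract dual-task from single-task log odds of a correct answer.

The design has thin support, so I'll inspect everyone individually. Even if both tasks suffer, I can't specifically blame storage, because encoding now overlaps too.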